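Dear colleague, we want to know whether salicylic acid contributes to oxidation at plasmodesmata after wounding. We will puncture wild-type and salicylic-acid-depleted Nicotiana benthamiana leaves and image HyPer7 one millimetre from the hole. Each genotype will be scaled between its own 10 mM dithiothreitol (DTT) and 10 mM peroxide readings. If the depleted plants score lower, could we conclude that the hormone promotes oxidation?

Not from those scores alone. Each combines a measurement with a correction that is assumed to behave alike in both groups. When the correction behaves otherwise, arithmetic can manufacture an effect. Urine chemists meet this when they adjust for dilution: a background signal that never dilutes seems to climb in whoever drinks most.

You are assuming that DTT marks the reduced state in both genotypes. Too high a zero in the depleted plants would lower their scores even with identical wound ratios, and you would credit the hormone with the gap.

That is a real risk, because DTT can raise the HyPer7 ratio in these plants, probably by provoking peroxide production. Read it against mock at three minutes in each genotype. Where it fails to lower the ratio, try plasmodesmata-targeted ascorbate peroxidase without DTT, and accept that floor only if it reproducibly falls below an enzyme-free control. Failing that, use a declared wild-type-referenced scale, provided the maxima agree. Draw your conclusion only if the genotype difference also appears in the raw ratios.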